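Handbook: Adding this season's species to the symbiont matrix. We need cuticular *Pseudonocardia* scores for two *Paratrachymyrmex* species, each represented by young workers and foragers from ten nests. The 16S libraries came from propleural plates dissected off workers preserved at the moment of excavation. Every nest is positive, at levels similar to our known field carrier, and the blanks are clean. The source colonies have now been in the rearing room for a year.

These libraries came from plates of ants preserved at the nest. Detections become doubtful when workers have lived in captivity, where they can gain new Actinobacteria, or when whole bodies are extracted, which mixes in similar gut bacteria. Neither happened to these samples, and the colonies' later housing cannot affect them. Score the detections as they stand.

1. Enter cuticular *Pseudonocardia* as present for both species, because independent nests agree and the controls support the signal.
2. Enter cuticular Actinobacteria as present too, since *Pseudonocardia* belongs to that group.
3. Keep those scores even if other bacteria supply most reads. A minority share is normal for wild carriers.
4. Leave the gut character unscored, because these libraries describe only the plates.
5. Record locality, tissue, preservation date and nest count, so later users can see what supports each entry.
6. Proceed with the comparative analysis. No further collection or testing of the live colonies is needed, because the existing samples already answer the question.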